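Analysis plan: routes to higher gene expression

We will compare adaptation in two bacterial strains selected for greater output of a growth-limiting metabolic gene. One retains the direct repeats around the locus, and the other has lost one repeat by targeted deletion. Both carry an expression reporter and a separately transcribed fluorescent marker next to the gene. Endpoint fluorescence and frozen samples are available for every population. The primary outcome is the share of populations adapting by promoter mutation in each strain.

Classification will rest on direct dosage of the selected gene. A raised marker will count as support for amplification, but an unchanged marker will not count as proof of one copy. The deletion leaves repeat-independent duplication intact, and such events can compete with rare beneficial substitutions while excluding the unselected marker. Fluorescence scoring would thus inflate our primary outcome. Even a few such populations could make up most of the apparent promoter class in the deletion strain.

Each candidate population will be streaked to obtain a bright and an ancestral-looking colony. Growth without selection will be minimized to preserve unstable arrays.

We will quantify the gene by qPCR relative to a distant single-copy locus, after verifying efficiencies near 100%:

ΔΔCt = (target Ct − reference Ct) in the clone − (target Ct − reference Ct) in the ancestor

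Copy number = 2^(−ΔΔCt)

Replicate ancestral samples will define the single-copy interval. The same clones will undergo promoter sequencing and fluorescence measurement under nonselective conditions, which limits distortion from unequal growth. We define R as the background-corrected fold increase in expression divided by copy number.

Clones with raised expression will be assigned as follows.

- Extra copies, an ancestral promoter and R near one will indicate amplification alone.
- Extra copies with R clearly above one will indicate amplification with a suspected additional mutation, to be checked against the sequence.
- One copy with an altered promoter will indicate a provisional promoter mutant.
- One copy with an ancestral promoter will remain unassigned pending a search for upstream and trans-acting changes.

Promoter alleles will be validated by reconstruction in the ancestor, and amplification endpoints by junction sequencing.

We will assume no expected proportion. Existing evidence covers one locus over a short period, and the balance shifts with starting sequence and expression demand. We will therefore report, for each strain, how often fluorescence and molecular assignments disagree.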